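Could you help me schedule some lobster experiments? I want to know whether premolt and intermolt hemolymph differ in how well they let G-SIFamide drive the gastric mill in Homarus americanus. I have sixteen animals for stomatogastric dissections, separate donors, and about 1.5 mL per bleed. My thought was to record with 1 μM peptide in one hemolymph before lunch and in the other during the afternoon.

Plan on one molt stage per ganglion, because your morning treatment may spoil the afternoon's. In the crab Cancer borealis, this dose in hemolymph leaves the gastric mill circuit largely unresponsive to the peptide for hours. Pyloric acceleration persists, so it cannot certify recovery. I do not know whether lobsters behave the same way.

1. Begin with a few pilot ganglia. Apply your strongest mixture for 15 minutes, wash for the intended break, and apply it again. Keep the paired schedule only if a clear gastric response returns at its original strength.
2. Use those traces to settle your scoring. In the crab, the marker is inferior cardiac bursting that lasts a second or more, with pyloric interruptions and coordinated gastric firing. Lateral and dorsal gastric alternation is unreliable. Confirm what applies in lobster.
3. Unless the pilot passes, randomize the remaining ganglia between stages. In a 300–500 μL well, give 15 minutes of hemolymph alone, then 15 minutes with peptide, once.
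4. Compare the proportion of rhythmic segments between groups, counting each ganglion as one replicate.

Put any 10 μM saline positive control on separate ganglia, since that also desensitizes the crab circuit.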